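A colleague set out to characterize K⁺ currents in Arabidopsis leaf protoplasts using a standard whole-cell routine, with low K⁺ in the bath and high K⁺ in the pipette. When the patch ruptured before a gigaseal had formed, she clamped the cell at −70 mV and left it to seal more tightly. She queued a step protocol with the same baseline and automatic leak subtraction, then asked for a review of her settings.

Arabidopsis leaf protoplasts that gain access this early often tolerate sustained negative voltage poorly. Inward current keeps increasing, and the cell is eventually lost. Her wait at −70 mV could therefore end the very recording it was meant to improve.

The essential correction is to use a 0 mV holding command, selected before the pipette touches the cell because rupture comes unannounced. At that setting, the current usually diminishes and settles within ten minutes. She should then assess input resistance and access with small steps, as low current near zero does not prove a good seal. Her strongly negative test pulses can stay, provided they are brief and each is followed by 20–30 seconds at 0 mV.

Roughly two-thirds or more of the AKT2-like conductance can be active there. She should accept this, turn off the leak subtraction that would erase genuine current, and close the channels with positive steps.

The recommendation comes from one laboratory using protamine-coated pipettes, without survival counts. She can test it by comparing drift and survival at both holds.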